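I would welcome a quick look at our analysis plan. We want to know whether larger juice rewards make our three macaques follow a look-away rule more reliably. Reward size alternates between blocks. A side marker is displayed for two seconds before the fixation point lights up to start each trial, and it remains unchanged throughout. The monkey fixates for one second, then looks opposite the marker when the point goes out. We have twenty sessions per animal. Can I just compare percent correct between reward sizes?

A hasty verdict that percent correct is confounded by reflexive capture would be wrong here, and would cost you a needless redesign.

That concern applies when saccades closely follow a cue's appearance. Capture peaks around 100 ms in macaque gap tasks and urgent human tasks, while unhurried people often err at 160–250 ms. Averages then combine capture, lapses and timing, so one lets the go signal precede the cue, keeps fast responses and compares accuracy across processing times.

Your marker has been visible for at least three seconds when movement is allowed. Even your fastest responses belong on the plateau, where errors mostly reflect lapses, so go ahead.

Count first saccades within 45° of the goal as correct and within 45° of the marker as errors, listing the rest and aborted trials separately. Compute correct / (correct + errors) by reward size and session. Bootstrap the paired session differences for each monkey, and see whether the animals agree. Timing results vary between labs, so confirm that quick and slow responses are similarly accurate within each reward size.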